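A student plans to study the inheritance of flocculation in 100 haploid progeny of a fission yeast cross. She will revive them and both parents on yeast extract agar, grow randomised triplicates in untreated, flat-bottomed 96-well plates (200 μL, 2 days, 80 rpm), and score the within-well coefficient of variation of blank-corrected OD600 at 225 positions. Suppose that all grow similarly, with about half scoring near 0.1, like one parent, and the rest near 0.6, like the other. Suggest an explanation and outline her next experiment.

A roughly 1:1 split into the parental classes is what one segregating locus gives in haploids, provided the score reflects clumping. At 80 rpm, such small wells barely mix, so cells will settle. Could the score simply reflect where they land? On a flat bottom, free cells should form a fairly even lawn, whereas flocs leave dense patches and gaps. Swirling, condensation and the meniscus could reorder similar strains, but are unlikely to create a sixfold difference that follows genotype across randomised wells with similar growth.

Untreated polystyrene is also hydrophobic, so inherited differences in sticking to plastic could alter the pattern. However, attachment would mainly affect the bottom layer of a two-day culture, and would have to redistribute much of the biomass to explain this gap. Cell-to-cell adhesion is much likelier.

The best explanation is therefore one major locus, or a tightly linked region, controlling flocculation. She should map it next by pooling equal amounts of DNA from about 40 high scorers and, separately, 40 low scorers, then sequencing both pools and the parents. Near the locus, the flocculent parent's alleles should approach 100% in the high pool and zero in the low pool, while unlinked regions stay near 50%. As she grows them, she can check that representative clumps disperse with EDTA or galactose, as expected for the usual calcium-dependent, galactose-binding flocculation of fission yeast. Swapping the candidate allele between the parents in both directions would then test causation.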